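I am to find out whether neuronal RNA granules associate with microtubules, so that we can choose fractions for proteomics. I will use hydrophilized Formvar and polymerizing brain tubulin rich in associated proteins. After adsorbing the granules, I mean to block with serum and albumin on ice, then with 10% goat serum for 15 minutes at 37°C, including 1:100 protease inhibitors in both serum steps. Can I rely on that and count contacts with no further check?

Yes, I can rely on it to reduce background with this film and this kind of tubulin. Microtubules stick to granule-free Formvar even after a short spell of cold blocking, and the full sequence cuts that down. It does not abolish it, so I cannot treat every contact as association.

What I need most is a set of grids with granule-sized latex beads, taken through the very same blocks and tubulin mix. For beads and for each granule fraction, I will work out the proportion touching a microtubule. Latex has a different surface from a granule, which makes it an approximate baseline and a narrow lead unconvincing. I also need pictures of the tubulin by itself, so that I can disregard any granule-like material it brings along.

I don't know that the warmth matters, as the extra time in serum might be what helps. With no particular reason to change it, I will keep the step at 37°C. Only fractions that beat the beads by a clear margin will go for proteomics.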